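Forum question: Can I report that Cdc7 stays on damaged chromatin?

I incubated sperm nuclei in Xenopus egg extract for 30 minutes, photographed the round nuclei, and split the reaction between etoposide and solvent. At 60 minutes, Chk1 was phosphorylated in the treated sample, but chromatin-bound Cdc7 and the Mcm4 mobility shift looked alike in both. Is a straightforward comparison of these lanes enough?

Best answer: Yes. Trouble arises when etoposide goes in with the sperm and traps topoisomerase II on decondensing chromatin. The nuclei stay small and bind less Cdc7 regardless of the checkpoint, which probably lets checkpoint-driven dephosphorylation strip Mcm4.

Your nuclei had formed before they met the drug, so compare the lanes as usual, normalizing Cdc7 to histones. Report that checkpoint activation left Cdc7 binding unchanged. The steady Mcm4 shift fits, since Cdc7 is normally in excess. Findings differ between labs, so confirm yours in another extract.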